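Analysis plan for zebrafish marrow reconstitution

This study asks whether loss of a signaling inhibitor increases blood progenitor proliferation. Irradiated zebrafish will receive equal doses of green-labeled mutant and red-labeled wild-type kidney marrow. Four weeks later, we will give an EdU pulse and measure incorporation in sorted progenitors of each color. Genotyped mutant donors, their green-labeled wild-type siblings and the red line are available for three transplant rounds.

Because both grafts depend on limited niche support, mutant cells could depress red-cell division. A within-fish difference would then overstate their own gain. Each round will therefore allocate half the recipients to sibling:red mixes, with the same red preparation, ratio, dose and irradiation.

We will plot the EdU-positive fraction separately for mutant cells (A), their red partners (B), sibling cells (C) and their red partners (D).

The primary estimates will be A − C, the mutant change under competition, and B − D, the partner change. Confidence intervals will treat fish as replicates and rounds as blocks. The corrected gap, (A − B) − (C − D), will be reported only as a relative advantage, since either population can generate it.

We will check that C resembles D and that any partner shift repeats across rounds. Red cells will count as stable only if the interval for B − D excludes shifts as large as a quarter of the gap, our chosen margin. The supporting evidence comes from mouse B cells, so we assume no particular size or direction in fish.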